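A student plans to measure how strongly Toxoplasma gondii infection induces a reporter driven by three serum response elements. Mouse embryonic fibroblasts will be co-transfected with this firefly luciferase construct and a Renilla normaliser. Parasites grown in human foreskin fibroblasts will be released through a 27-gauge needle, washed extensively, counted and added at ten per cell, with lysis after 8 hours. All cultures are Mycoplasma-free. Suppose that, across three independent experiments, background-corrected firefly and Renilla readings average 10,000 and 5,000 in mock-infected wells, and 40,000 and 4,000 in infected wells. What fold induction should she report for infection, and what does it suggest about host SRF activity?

I start with firefly divided by Renilla, which gives 2 for mock wells and 10 for infected wells. Could something other than infection produce that difference?

Endotoxin comes to mind, because it can activate MAP kinases that feed into serum response elements. But it would have to survive extensive washing at a dose sufficient for a several-fold response. These parasites come from cell culture with no evident bacterial source, so I think that is unlikely. The washing should likewise remove most serum and soluble factors from the donor fibroblasts.

I also notice that Renilla falls by 20%, which could inflate the ratio if infection selectively suppresses the normaliser. Yet firefly alone rises fourfold, so even attributing the whole fall to that artefact leaves a strong induction. A modest loss of cells or general expression is just what normalisation should correct.

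I would report fivefold induction over mock, from (40,000/4,000)/(10,000/5,000). This suggests that infection increases host SRF-dependent transcription by 8 hours, although it does not identify the upstream pathway or imply five times as much SRF protein.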